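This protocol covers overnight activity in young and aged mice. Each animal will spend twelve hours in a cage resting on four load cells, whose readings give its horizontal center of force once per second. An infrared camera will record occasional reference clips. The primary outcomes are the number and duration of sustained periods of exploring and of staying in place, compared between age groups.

A jump or jolt can displace the center of force for a single sample. A Gaussian hidden Markov model may count that as a new period even after logarithmic compression, so we will use Student's t emissions.

Inputs will be speed, acceleration and a reversal indicator (v₁·v₂ < 0), because heading is unreliable in a stationary mouse. Acceleration is |v₂+v₁|/Δt for reversals and |v₂−v₁|/Δt otherwise. Continuous inputs become asinh(value/noise), with noise approximated from a mouse-sized weight.

Each emission multiplies a Bernoulli reversal term by |S|^(−1/2)(1+q/5)^(−3.5), where S is 0.6 times the covariance and q is the squared Mahalanobis distance under S. Starting from two slightly different speeds, we will iterate forward-backward and posterior-weighted moments under a common covariance and a fixed switching probability of Δt/τ. One unconstrained pass will follow convergence.

We will report τ = 300 s and 86,400 s, and verify that time-shuffled data yield almost no switching. Support for this approach comes from one worm-tracking setup, so labels will be checked against the clips. Momentary events will not be scored.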